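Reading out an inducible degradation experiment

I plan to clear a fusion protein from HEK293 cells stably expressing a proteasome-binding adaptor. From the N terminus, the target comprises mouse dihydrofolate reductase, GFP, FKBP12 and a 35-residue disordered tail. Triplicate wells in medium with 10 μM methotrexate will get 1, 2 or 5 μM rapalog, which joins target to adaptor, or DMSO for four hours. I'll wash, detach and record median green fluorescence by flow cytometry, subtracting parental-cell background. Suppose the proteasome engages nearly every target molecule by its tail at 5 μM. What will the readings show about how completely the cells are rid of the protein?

What does my cytometer actually respond to? It sees folded GFP, so the signal disappears once that barrel is unfolded, whatever happens to the rest of the chain. To equate lost fluorescence with lost protein, I need the proteasome to finish the job.

Starting at the C-terminal tail, it will work through FKBP12, then GFP, and reach DHFR last. But my medium contains 10 μM methotrexate, which enters cells and binds mouse DHFR very tightly, making it highly resistant to unfolding by the proteasome. I therefore expect frequent stalling and release of intact DHFR with a short stub of GFP sequence. That fragment is dark, and without FKBP12 it cannot be recruited again by rapalog. Occasional escape would matter little, but with methotrexate far above its dissociation constant, a large share, probably most, should survive. If no molecule were ever completely destroyed, I could see the same fall in green signal.

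Could something instead keep the signal high? GFP itself resists unfolding, and continued synthesis will replenish it, so near-total engagement need not give zero fluorescence. Those effects would limit the size of the drop, while parental-cell subtraction handles autofluorescence. None of this makes the DHFR fragment visible.

I expect fluorescence to fall, probably most at 5 μM, but the readings will overstate clearance and cannot tell me how complete it is. The cells will probably retain a DHFR fragment of roughly 22 to 30 kDa. I would blot with an antibody against DHFR or an N-terminal tag, comparing rapalog and DMSO with and without methotrexate, since an anti-GFP blot could miss the remnant. If my aim is to remove the whole protein, I should omit methotrexate and confirm that both the full-length and fragment bands are lost.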